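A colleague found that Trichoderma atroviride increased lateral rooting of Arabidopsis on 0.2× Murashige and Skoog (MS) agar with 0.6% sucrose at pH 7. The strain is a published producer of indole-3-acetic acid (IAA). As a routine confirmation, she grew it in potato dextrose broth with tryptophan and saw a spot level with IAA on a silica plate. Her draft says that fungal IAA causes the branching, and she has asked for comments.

Repeat the test in a liquid version of the seedling medium, with the broth alongside. Even an established producer can yield no detectable IAA in dilute MS, despite ample tryptophan and despite stimulating roots on it.

Grow both cultures for 48 hours, then split the mycelium into fresh medium with or without 10 mM tryptophan for another 48. Include uninoculated flasks. Acidify 30 mL of filtrate to pH 3, extract with 15 mL of ethyl acetate in darkness, dry, and redissolve in 50 µL.

Position alone is insufficient, because other metabolites travel with IAA. Rerun the plate, spray with van Urk and Salkowski reagents (1:3), and heat at 90°C for seven minutes. Require the standard's colour and a stronger spot with tryptophan. Then check activity by exposing DR5::GUS auxin reporter seedlings to each extract for 24 hours, beside solvent and IAA controls.

If only broth passes, the draft should say that production under the seedling conditions is unsupported. IAA is not excluded, since traces escape detection and living roots might induce production.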